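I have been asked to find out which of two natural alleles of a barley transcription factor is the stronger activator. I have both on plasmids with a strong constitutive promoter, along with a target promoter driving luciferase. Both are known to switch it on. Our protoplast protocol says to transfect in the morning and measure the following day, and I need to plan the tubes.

By tomorrow, both overexpressed alleles could have saturated the response, making even a threefold difference disappear. I will harvest at about 9 hours and, if protoplasts allow, run twofold effector dilutions overnight with reporter and total DNA fixed. I will divide each signal by its time-matched empty-vector control, then compare alleles only where both are above baseline, still climbing and equally abundant by immunoblot. That timing rests on limited mammalian evidence, so I will move later if signals are faint and earlier if they have flattened.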